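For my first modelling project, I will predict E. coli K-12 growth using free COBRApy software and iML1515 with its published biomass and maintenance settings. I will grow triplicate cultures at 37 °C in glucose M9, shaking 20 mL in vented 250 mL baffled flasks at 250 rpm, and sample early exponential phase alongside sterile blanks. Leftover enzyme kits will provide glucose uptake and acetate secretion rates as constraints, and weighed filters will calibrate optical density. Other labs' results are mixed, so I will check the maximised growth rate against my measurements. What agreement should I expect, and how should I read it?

With glucose uptake around 8 to 10 mmol per gram dry weight per hour and a few units of acetate secretion, I expect a prediction of roughly 0.6 to 0.8 per hour. Agreement within 10 to 20 percent seems reasonable, though that is a judgement. The model will probably sit a little high, because it uses the remaining carbon optimally and its biomass and maintenance settings were not fitted to my cultures.

My flasks could depart from the model by running short of oxygen, but that is unlikely with 20 mL of dilute culture shaken hard in a baffled 250 mL flask. The sterile blanks share the cultures' evaporation and medium background, so those should not masquerade as metabolism. Weighing filters avoids borrowing an optical density conversion from another instrument and strain. Aged kits should reveal themselves through poor standard curves. Mixed results elsewhere could reflect substrains, media and calibration, and give me no particular reason to alter the model.

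The glucose difference worries me more. Making 0.05 grams of cells per litre consumes only about 0.6 mM glucose, against 11 to 22 mM in typical M9. An assay error of a few percent could be as large as the whole signal, and predicted growth follows uptake almost proportionally. Very early samples alone could therefore give either a match or a mismatch by accident.

I will keep the cultures and published settings, but extend sampling to five or six points, ending near an optical density of 0.6 to 0.8 while log growth is still linear. Fitting glucose and acetate against biomass will give me rates to run for each flask. A match within their scatter will mean that the model accounts for my biomass yield, given the measured exchanges, without validating its internal fluxes. Modest overprediction will suggest unmodelled costs or products, while growth well above the predicted maximum will point first to my uptake or dry weight measurements.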